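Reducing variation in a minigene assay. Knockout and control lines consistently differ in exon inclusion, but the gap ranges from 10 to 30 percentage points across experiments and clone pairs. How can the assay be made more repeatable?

Start by standardizing reporter dose and cell state, the likeliest sources of variation between runs. High minigene expression can saturate splicing factors, so titrate about 25 to 250 ng per well of a 24-well plate, topping up to 500 ng with empty vector, and use the lowest dose that reads reliably. Keep to one plasmid preparation and serum lot, matched passages, about 70% confluence and a fixed 24-hour harvest.

To locate the remaining variation, run all clones side by side on three separate days, and repeat the RT-PCR on one shared RNA sample each time. Clones that keep their rank indicate clonal differences, shifts across a whole day implicate culture or transfection, and drift in the shared RNA points to the readout.

For clonal differences, confirm protein loss and compare at least three clones per genotype as groups, since arbitrary pairing exaggerates the spread. A control clone with less of the protein could narrow the gap, so blot the controls against dilutions of parental lysate and use those near the parental level. For the readout, use DNase-treated RNA, vector-specific primers and roughly 22 to 26 cycles, then quantify molar ratios by capillary electrophoresis. Overcycling creates heteroduplexes and distorts the ratio.

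If the gap still wanders, integrate an inducible reporter at a single site, or compare each knockout with its own rescue. A consistent direction across clones already supports a real effect, and some spread in size is normal.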